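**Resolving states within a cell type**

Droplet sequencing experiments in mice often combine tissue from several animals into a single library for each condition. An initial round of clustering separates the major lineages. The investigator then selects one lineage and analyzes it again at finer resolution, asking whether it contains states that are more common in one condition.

The customary preparation is to exclude mitochondrial, ribosomal, sex and dissociation genes, but this catches only familiar kinds of nuisance gene. The protein-coding genes Cmss1 and Cdk8 can be elevated across one library, even when ambient contamination is low. Within a single lineage, where biological differences are modest, that shift can shape the subclusters. Both should therefore be excluded, together with Gm42418 and Malat1.

Other offenders are recognized by their indifference to cell identity. Before subsetting, calculate fold changes between libraries within each lineage. Flag genes that move the same way in all lineages, starting with an absolute log2 fold change above 1. Retain coherent programs, such as interferon signaling, since aging and systemic treatments can affect many lineages together. Remove the remaining suspects from the variable features before scaling and PCA, leaving their counts intact.

The case against the named genes rests on observation, and its relevance is checked by clustering with and without them. Genuine states should keep coherent markers, although firmly attributing them to condition requires replicate libraries.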